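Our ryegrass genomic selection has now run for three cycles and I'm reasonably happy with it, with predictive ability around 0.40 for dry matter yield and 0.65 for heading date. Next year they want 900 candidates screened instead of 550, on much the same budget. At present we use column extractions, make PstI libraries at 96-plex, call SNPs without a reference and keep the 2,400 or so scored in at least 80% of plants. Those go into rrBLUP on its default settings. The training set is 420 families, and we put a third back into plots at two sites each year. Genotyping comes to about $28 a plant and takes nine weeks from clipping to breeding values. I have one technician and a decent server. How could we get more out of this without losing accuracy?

You need about $17 a plant, which looks achievable. I'd improve the analysis first, then use that gain to sequence less deeply, because your 80% call rate filter probably discards most of your information.

Align existing reads to a chromosome-scale ryegrass reference, try keeping SNPs with up to 50% or 70% missing, and build a depth-aware relationship matrix with KGD. That goes straight into rrBLUP through kin.blup. Then thin candidate reads to a half and a quarter, and predict your latest phenotyped cycle from earlier ones. If accuracy holds, move to 192-plex or 384-plex, allowing for new barcodes. Keep training samples at their present depth.

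rrBLUP's default mean filling is fine at your present call rate, but can cost accuracy as gaps grow. Alongside it and KGD, test random forest imputation or the faster EM option in A.mat, imputing training samples and candidates together. Gains vary, so choose by predictive ability for each trait, since an imputer can help even when it recovers masked calls poorly.

Next, replace columns with a plate-based magnetic bead extraction, usually saving a few dollars a plant. Compare 48 samples both ways, checking digestion and evenness of read counts. Clipping directly into racks, booking sequencing ahead and scripting the pipeline should help your technician stay within nine weeks.

Protect the field budget, since updating training is what sustains accuracy. Favour families closely related to current candidates, and weight their means by reliability, using sommer if needed.

If library preparation keeps you above $17, get quotes for outsourced GBS or a targeted panel, which may also be faster. Failing that, raise 900, cull on disease and vigour, and genotype the best 700. Going from 550 to 900 adds only about 10% to selection intensity, so a similar loss of accuracy would cancel it.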